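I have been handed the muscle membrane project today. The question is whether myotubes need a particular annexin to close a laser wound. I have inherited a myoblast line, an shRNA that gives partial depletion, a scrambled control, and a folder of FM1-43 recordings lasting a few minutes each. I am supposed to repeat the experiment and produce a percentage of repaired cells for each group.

What would count as repaired? Residual protein probably varies between cells, so I could find half my traces stuck between a low plateau and a runaway rise. A forced cutoff would only conceal that. I need to know what becomes of each cell.

First I need myotubes, and annexin-depleted myoblasts may not fuse. If mine don't, I'll add the shRNA roughly eight hours after switching to differentiation medium. I'll measure depletion by immunofluorescence, since a blot would include unfused cells.

I'll use gridded glass, photograph the fields, and number targets and bystanders. After wounding in 2 mM calcium and filming, I'll return at sixty minutes. My main number will be vanished targets over all targets, for about 100 cells per group across five independent runs. An empty position counts as a result. The dye calls, including undetermined ones, go beside it.

This hasn't held uniformly across labs, so I'll check that bystanders stay, that remaining cells are viable, and that obvious leakers disappear. If knockdown loosens adhesion or dead cells stick, I can't use attachment.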